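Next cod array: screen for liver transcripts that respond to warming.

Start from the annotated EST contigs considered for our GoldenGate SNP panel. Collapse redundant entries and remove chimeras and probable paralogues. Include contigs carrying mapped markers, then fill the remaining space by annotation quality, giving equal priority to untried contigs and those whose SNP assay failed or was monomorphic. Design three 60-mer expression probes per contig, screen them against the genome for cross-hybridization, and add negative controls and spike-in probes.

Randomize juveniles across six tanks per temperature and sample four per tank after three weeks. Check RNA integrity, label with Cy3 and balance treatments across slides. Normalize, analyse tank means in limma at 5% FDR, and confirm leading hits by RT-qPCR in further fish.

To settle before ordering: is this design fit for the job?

The contigs with failed SNP assays catch my attention first, because failure might signal bad sequence. But I need to consider which molecule meets each probe. GoldenGate oligos encounter genomic DNA, where an intron invisible in the EST, a neighbouring variant or a second gene copy can ruin genotyping. An expression probe encounters labelled material copied from spliced RNA, so the introns are gone, and a 60-mer usually tolerates an isolated mismatch. A monomorphic result says nothing against a transcript responding to warmth. The causes of failure that could carry over, chiefly chimeras and paralogues, are already filtered, with genome screening and three probes per contig as further protection. Equal priority therefore seems reasonable.

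Next I think about the fish. After three weeks, a juvenile has probably passed through its initial heat shock response and adjusted its metabolism. Its liver will report sustained warming, including effects on appetite and energy stores, which suits a screen for responsive transcripts. Netting will cause stress, but taking only four fish per tank should be quick relative to most transcript changes, and both treatments experience it. Nothing described involves holding fish at a common temperature where the difference could fade. Tankmates share water and social conditions, which the analysis of tank means respects.

Once the liver is removed, its RNA is vulnerable to nucleases, but the integrity check should expose serious damage. A single dye avoids dye bias between treatments, and balanced slides keep hybridization differences from masquerading as temperature effects. The EST collection will miss some liver genes, and favouring mapped or well-annotated contigs will miss some novel ones. That limits coverage without undermining the responses detected, especially those confirmed in further fish.

I am fairly confident that this design is fit for finding liver transcripts altered by three weeks of warming. The risk that failed or monomorphic SNP contigs will mislead you looks low after the planned filtering, so I would order the array and proceed as planned.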